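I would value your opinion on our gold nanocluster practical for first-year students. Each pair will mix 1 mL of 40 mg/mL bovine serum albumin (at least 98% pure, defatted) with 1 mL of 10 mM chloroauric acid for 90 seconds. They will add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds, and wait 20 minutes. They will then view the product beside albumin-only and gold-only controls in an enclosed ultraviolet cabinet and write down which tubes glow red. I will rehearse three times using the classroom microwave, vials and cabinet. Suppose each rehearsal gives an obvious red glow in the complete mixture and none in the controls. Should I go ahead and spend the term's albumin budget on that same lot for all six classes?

The red glow is a sensible endpoint for beginners. Albumin in alkaline solution reduces and stabilises gold in small clusters that emit red light under ultraviolet illumination. Larger gold particles can look red in room light but do not give that obvious glow, and your two dark controls make stray cabinet light or fluorescence from either starting material an unlikely explanation. Since students only record which tubes glow, moderate differences in brightness will not alter their answer.

Heating is the step most sensitive to equipment. Many microwaves achieve low power by switching on and off, so ten seconds at a nominal 150 W can mean different things in different ovens, especially with only 2.2 mL of liquid. Twenty minutes is also a short development time if the sample warms too little. Your rehearsals test exactly these points, however, with the classroom oven, vials and cabinet. Three obvious successes would suggest that ordinary variation between runs is tolerable.

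What might change between rehearsal and term? Albumin preparations can differ in bound fatty acids, residual salts and thiol oxidation, and a purity figure does not guarantee equal cluster formation. That would matter if you rehearsed with one product and then bought another, or even a different lot. You are buying the lot that worked, so you have more direct evidence than any specification could supply. The dry protein should also keep comfortably for a term under its normal refrigerated storage.

Students will pipette and time things less consistently than you do, and an occasional pair may miss the alkali and get a dark tube. That would be an isolated mistake, with no bearing on which albumin to purchase, and I see no remaining reason to expect a whole class to fail. If the three rehearsals turn out as you describe, buy that lot for all six classes and run the practical as written.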